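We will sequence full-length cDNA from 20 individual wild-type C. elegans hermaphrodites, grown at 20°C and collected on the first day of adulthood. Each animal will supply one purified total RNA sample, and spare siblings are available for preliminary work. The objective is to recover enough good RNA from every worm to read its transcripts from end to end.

Each intact worm will be bead-milled immediately in 350 µL of RLT with 1% beta-mercaptoethanol, initially using a 5 mm steel bead for 2 minutes twice at 20–30 Hz, before RNeasy purification. Detergent and proteinase K incubation is excluded, even for softening, because it can degrade RNA substantially while yielding the same amount. Samples will therefore be judged on integrity. Since individuals cannot be scored dependably, triplicate pools of about 30 siblings must first reach an RNA Quality Number of 8, and each animal's cDNA length and gene-body coverage will then be examined.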